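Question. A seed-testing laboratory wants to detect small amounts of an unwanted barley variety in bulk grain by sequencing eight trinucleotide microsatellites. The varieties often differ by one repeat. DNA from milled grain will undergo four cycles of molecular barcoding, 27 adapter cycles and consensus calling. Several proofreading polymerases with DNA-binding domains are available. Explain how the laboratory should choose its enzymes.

Model answer. The signal sought is identical to an error that the method can make, and the candidates' specifications do not describe that error. Tools that look equivalent may therefore have different detection limits. Errors made as labels are attached are particularly serious, because later copies agree on them.

Here, polymerase slippage makes the main variety resemble the unwanted one, so a poor choice could condemn pure grain or conceal admixture. On tetranucleotide repeats, barcoding with SuperFi II can give double the stutter of Phusion Hot Start II, before and after consensus, despite their similar design. The gap is unexplained and may differ in barley trinucleotides, so Phusion is only a first candidate.

The laboratory should compare barcoding enzymes first, since four early cycles can matter more than 27 later ones. Each should be tested on the same single-plant DNAs of known genotype, with a fixed adapter enzyme. After confirming that enough reads map to the targets, it should calculate the fractions one repeat short, one repeat long and otherwise wrong at each locus. It should repeat this after consensus, with at least three reads per family, choose the cleanest enzyme, and only then optimise adapter PCR.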